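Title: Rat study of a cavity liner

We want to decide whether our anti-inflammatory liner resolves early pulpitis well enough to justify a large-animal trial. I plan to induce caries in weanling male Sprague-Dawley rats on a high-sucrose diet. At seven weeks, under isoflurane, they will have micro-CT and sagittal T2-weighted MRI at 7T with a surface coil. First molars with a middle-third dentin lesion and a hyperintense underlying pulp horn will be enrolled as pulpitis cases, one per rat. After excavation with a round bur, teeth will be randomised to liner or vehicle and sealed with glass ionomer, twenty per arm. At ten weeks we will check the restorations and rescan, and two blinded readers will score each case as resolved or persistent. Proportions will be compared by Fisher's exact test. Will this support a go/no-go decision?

Both enrolment and outcome rest on a bright pulp horn meaning inflammation, so that link deserves the closest look. Healthy pulp is already bright on T2 images, particularly in young, well-vascularised teeth, and its rigid chamber leaves little room for extra water. A rat pulp horn is, as a rough estimate, one or two tenths of a millimetre wide, comparable to a pixel and thinner than a typical slice in vivo at 7T. Its brightness will therefore depend heavily on how much pulp shares each voxel with dark dentin. Micro-CT confirms lesion depth but cannot confirm pulpitis.

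The two scans also differ in more than inflammation. By ten weeks, the tooth has been drilled and filled, the coil and slices have been repositioned, and new dentin has narrowed the horn. A horn could darken and be scored as resolved simply because it contains more mineral.

Randomisation should balance normal maturation and positioning errors, although that noise would still dilute a real benefit. Glass ionomer is common to both arms and unlikely to cause severe artefacts, and your restoration check covers lost fillings. However, the liner itself may change tertiary dentin formation, and that error would fall unequally. A liner that stimulates mineralisation could appear anti-inflammatory, while one that preserves a healthy, open horn could appear to fail. Both readers could agree and still be wrong.

I am fairly confident that the design risks a misleading decision in either direction, and I would make two changes. First, make the primary endpoint graded inflammation and necrosis on serial histological sections at ten weeks, scoring tertiary dentin separately. Second, enrol by micro-CT lesion depth, after confirming histologically in a small separate group at seven weeks that such lesions actually carry early pulpitis. That group also provides the starting point needed to speak of resolution. The MRI can then be dropped, and the liner-versus-vehicle comparison should give you a defensible basis for the decision.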